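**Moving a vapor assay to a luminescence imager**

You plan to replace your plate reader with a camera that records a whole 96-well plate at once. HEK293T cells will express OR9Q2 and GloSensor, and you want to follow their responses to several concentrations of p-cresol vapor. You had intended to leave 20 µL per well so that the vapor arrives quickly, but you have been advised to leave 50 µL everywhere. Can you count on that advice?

Yes. With these cells and this reporter, a well holding 20 µL gives only about a third of the peak vapor response of one holding 50 µL. Keeping 50 µL avoids that loss. The loss happens in the well, so collecting the light with a camera does not change the advice. Drying of the cells and removal of reporter substrate are possible explanations, but you do not need to know the cause to prevent it.

Matching volumes matters especially in a concentration series. If one column is drained further than its neighbors, its smaller peaks will distort the curve and look like a property of the receptor. Blanks must match too, because they are subtracted from every trace.

Set up the run as follows.

1. Load the cells in CO2-independent medium with 4% GloSensor reagent for two hours at 37 °C.
2. Leave 50 µL in every well, including blanks and controls. Set this volume with a pipette, since aspirating by eye leaves uneven amounts.
3. Position a 7 mm cotton ball above the liquid in each well, and allow 20 minutes for equilibration.
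4. Add 150 µL of aqueous p-cresol to the cotton of each test well, using 100 µM as the reference point of the series. Change the dose through concentration alone, and keep the blanks free of odorant.
5. Put forskolin on the cotton in separate control wells. It does not evaporate, so a response there means liquid is reaching the cells and the cotton needs repositioning.
6. Record every five seconds for one hour.
7. Subtract the unstimulated signal from each trace at every time point, and then find the peak.

Build the concentration curve from wells that all held 50 µL, and repeat at that volume any condition that was left short.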